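A hasty reader sees a metabolite's main ion in a mass spectrum and assumes that the software has kept everything needed. Yet on some instruments the default intensity filter removes the weaker companion ions required to assign the compound's mass.

Electrical recordings from small immunosuppressive cells found in tumours pose a similar problem. Their proton currents are tiny and distorted by leak, so standard acceptance limits would probably reject many valid recordings. Both rules are tailored to strong signals.

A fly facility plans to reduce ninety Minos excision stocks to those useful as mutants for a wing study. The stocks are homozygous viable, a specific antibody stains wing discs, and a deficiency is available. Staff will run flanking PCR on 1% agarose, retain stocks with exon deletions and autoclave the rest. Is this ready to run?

The plan makes an irreversible cut on one conspicuous sign, and such cuts selectively remove real cases in which that sign is faint or absent.

| Case | Requirement | Real case at risk |
|---|---|---|
| Spectra | Sufficient intensity | Weak companion ion |
| Recordings | Large, undistorted current | Small cell |
| Flies | Visible exon deletion | Tiny or distant lesion |

The facility could therefore destroy mutants. Lowering a threshold won't suffice here, since no gel reveals changes outside the amplicon.

The plan is not ready. Complete Minos excision with intact exons can accompany loss of detectable protein, although the frequency is unknown and the cause unproven. Stain discs from all ninety stocks alongside positive and null controls. Retain those with reproducibly low signal whatever their bands, and never label a stock a control on size alone. Confirm candidates by failure to complement the deficiency, then sequence across the gene, introns and all, against the parental chromosome.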